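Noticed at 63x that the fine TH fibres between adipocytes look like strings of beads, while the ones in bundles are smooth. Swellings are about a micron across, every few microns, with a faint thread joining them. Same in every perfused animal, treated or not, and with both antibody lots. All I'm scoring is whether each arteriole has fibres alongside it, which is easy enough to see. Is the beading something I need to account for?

No, you can carry on scoring as you are. Those beads are almost certainly varicosities, the normal swellings from which sympathetic axons release noradrenaline. Swellings about a micron across, spaced every few microns along a thin thread, are just what terminal fibres should look like. The fibres in bundles look smooth because they are mostly still travelling to their targets.

Degenerating or poorly fixed axons can also bead, but they tend to show larger, irregular swellings and break into disconnected fragments. Yours are regular and connected, and look the same across perfused animals, treatments and antibody lots, so I see no reason for extra controls.

A few habits will keep the scoring consistent:

- Count a line of beads following the vessel as a fibre, even where the joining thread is too faint to see, and ignore isolated dots.
- Focus through the vessel or use a short z-stack before calling it negative, since fibres wrap around the wall and leave the plane.
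- Use the same imaging settings and definition of "alongside" throughout, ideally scoring blind to treatment.

The beading would only matter if you later automated measurements of fibre length or number, because a threshold can drop the faint thread and split one axon into many objects. For your methods, "varicose TH-positive fibres" describes it well.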